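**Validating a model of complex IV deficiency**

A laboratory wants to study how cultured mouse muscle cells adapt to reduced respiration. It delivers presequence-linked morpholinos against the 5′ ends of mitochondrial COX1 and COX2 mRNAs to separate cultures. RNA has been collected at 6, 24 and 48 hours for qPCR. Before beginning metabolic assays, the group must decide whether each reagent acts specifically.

The usual approach expects unchanged RNA because morpholinos do not cleave it, but this can reject a working reagent. In cultured human cells, a COX1-blocking morpholino can lower its target rapidly and strongly. That loss is not seen with internal-site binding or in isolated mitochondria. The evidence comes from one human line, so mouse cells need their own test.

First confirm each block by labeling new mitochondrial proteins under emetine. Then calculate RNA fold change as 2^(−ΔΔCt), using both a nuclear reference and several untargeted mitochondrial transcripts. Check mitochondrial DNA copy number, and include a morpholino binding around nucleotide 200, verifying that it spares translation.

Keep a reagent that selectively blocks synthesis even if its target RNA falls, provided the other transcripts and DNA hold steady. Judge COX2 separately, because transcripts respond differently and unchanged RNA does not mean failed silencing.

Impaired translation is the proposed cause of the loss. However, labs variously find that ribosome inhibitors lower, raise or spare COX1 mRNA, for unknown reasons.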